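In at least one divergent DYRK-family kinase, from Trypanosoma brucei, changing the β3 lysine to alanine leaves about half of wild-type activity when the enzyme is immunoprecipitated from insect cells and assayed on a generic substrate. Yet in cultured parasites given a chemical mimic of their differentiation signal, expressing this mutant alongside the endogenous gene blunts growth arrest about as much as a knockout does. The usual practice is to call such a mutant kinase-dead and take the knockout-like phenotype as confirmation. That would give you a half-active negative control and could hide real substrates.

The cellular phenotype does not tell you how active a mutant is. In this kinase, several nearly inactive mutants have no dominant effect on the response, while other inactive ones do. A mutant that keeps most of its activity has no dominant effect. One inactive deletion mutant even resembles the active kinase in growth curves, by killing treated cells.

The enzyme may tolerate losing the lysine, but that is unproven. Extra enzyme or a co-purifying kinase in the preparation could account for part of the signal.

By default, measure activity before calling any mutant inactive. Assay your lysine mutant beside wild type and a mock purification, with enzyme amounts matched by blot, in the linear range and at your planned ATP concentration. If it is near mock and wild type is well above, keep it and skip further mutants. If it is well above mock, assay a fresh preparation within a small panel that includes catalytic-aspartate and activation-loop mutants, and improve the purification if they all stay high.

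Choosing from a panel is a workable way to get a control. In this kinase, several other point mutations leave about a tenth of wild-type activity or less, and one activation-loop mutant also serves as a low-activity control on parasite proteins in denatured, phosphatase-treated lysate. Whether it reveals more substrates than the lysine mutant would is unproven.

The lysine mutant's residual activity is established only in vitro on a generic substrate, and its level on native substrates or inside cells is unknown. Being a DYRK or having unusual motifs is not known to predict the problem, so run the same check on other kinases too. Use as your in vitro inactive control a well-expressed mutant whose measured activity is near background, whether or not it is dominant in cells. Before using it in a growth assay, also confirm that it leaves treated cells viable.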